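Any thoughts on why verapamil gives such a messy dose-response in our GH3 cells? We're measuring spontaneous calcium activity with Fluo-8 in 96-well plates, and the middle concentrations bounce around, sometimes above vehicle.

My best bet is that well-to-well noise is obscuring a curve already flattened by verapamil's mixed actions. Spontaneous GH3 activity varies with density, temperature and liquid addition, and partial block is where that shows most. Record three to five minutes of baseline, add drug gently, wait ten minutes, and normalize each well to itself and then to vehicle. Use at least six wells per concentration, randomize positions, avoid edge wells and keep solvent constant.

The values above vehicle could also be real. Verapamil blocks ERG and other potassium channels at concentrations overlapping its L-type block. ERG restrains firing in GH3 cells, so intermediate doses can increase activity before calcium channel block wins. Verapamil is also use-dependent, so active cells are blocked more readily than quiet ones.

Check the analysis too. Partial block can split long plateaus into countable peaks, and a lower baseline inflates ΔF/F. Inspect raw traces and try integrated fluorescence relative to the predrug baseline. If you use a plate reader, unsynchronized events largely average out, so mean level is more useful than peak counts. If verapamil is present during loading, add it afterward instead, since it inhibits P-glycoprotein and may increase dye loading.

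To separate these, run verapamil and nifedipine side by side in half-log steps, roughly 30 nM to 100 µM and 3 nM to 10 µM respectively, protecting nifedipine from light. Include vehicle and 1 to 3 µM E-4031, an ERG blocker. Scatter with both drugs points to handling or analysis. A repeatable hump with verapamil alone, alongside increased activity with E-4031, supports potassium channel block.

If you mainly need an IC50 for calcium entry, finish that plate with 30 to 50 mM KCl, which largely removes firing from the equation and should give a cleaner curve. If spontaneous activity itself is the question, image individual cells and report the fraction active and integrated signal per cell.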